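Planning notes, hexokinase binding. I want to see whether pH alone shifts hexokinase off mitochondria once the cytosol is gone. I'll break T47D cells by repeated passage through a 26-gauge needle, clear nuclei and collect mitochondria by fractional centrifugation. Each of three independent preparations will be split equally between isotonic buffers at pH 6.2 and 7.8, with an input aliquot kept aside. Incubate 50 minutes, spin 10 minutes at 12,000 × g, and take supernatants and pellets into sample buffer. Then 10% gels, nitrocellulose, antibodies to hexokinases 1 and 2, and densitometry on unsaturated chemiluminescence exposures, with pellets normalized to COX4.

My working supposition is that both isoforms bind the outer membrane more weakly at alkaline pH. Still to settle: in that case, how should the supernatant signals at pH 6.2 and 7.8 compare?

We are borrowing a release assay classically used on brain and tumour mitochondria. It relies on plenty of hexokinase being bound to the outer membrane, and on organelles that pellet while free enzyme stays in solution. T47D should meet both needs, since it is a carcinoma line and both isoforms carry the N-terminal segment that anchors them to mitochondria.

Could stray mitochondria in the supernatant pass for released enzyme? We have already selected these particles by pelleting them, and ten minutes at 12,000 × g should bring them down again. To create a false difference, carryover would have to be substantial and consistently favour one pH. Equal splits in isotonic buffer give little reason for that, and probing the supernatant lanes with our COX4 antibody would reveal it.

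We might also wonder whether released enzyme precipitates at pH 6.2 and so looks bound. That would require much of a dilute, normally soluble protein to aggregate within 50 minutes under mildly acidic conditions, which is unlikely.

So, if binding is weaker at alkaline pH, we should see stronger supernatant bands at pH 7.8 than at pH 6.2 for both hexokinases 1 and 2, loading equal fractions of each supernatant. The pellet hexokinase-to-COX4 ratios should fall correspondingly at 7.8, although that change will be less obvious if only a small share is released. For each isoform, supernatant plus pellet should roughly add up to the input.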